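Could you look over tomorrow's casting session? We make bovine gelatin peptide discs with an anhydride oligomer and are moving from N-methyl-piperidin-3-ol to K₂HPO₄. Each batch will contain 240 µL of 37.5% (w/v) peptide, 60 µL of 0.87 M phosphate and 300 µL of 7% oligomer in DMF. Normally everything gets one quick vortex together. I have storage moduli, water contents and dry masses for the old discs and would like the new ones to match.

Mix the peptide and phosphate on their own until completely clear, and add the oligomer last. Phosphate this concentrated produces a white precipitate where it meets the peptide. It redissolves, but your single quick vortex would let the network start forming before that happens, giving patchy, weaker discs.

1. Pipette the 60 µL of phosphate into the 240 µL of peptide. Use all of it despite the cloudiness, because the amines must stay unprotonated to react.
2. Mix thoroughly for 30 s or more, carrying on while any haze remains.
3. Add the 300 µL of oligomer and start timing.
4. Vortex for 5 s and fill the moulds straight away.

Avoid holding the phosphate back until the end, as clearing would then overlap with cross-linking. Plan for setting to take about three times as long as before, and use a spare disc to establish your schedule.

The washed gels should be broadly similar to your old ones, although support for that is narrow. Repeat your three measurements to confirm it, correcting dry mass for salt.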